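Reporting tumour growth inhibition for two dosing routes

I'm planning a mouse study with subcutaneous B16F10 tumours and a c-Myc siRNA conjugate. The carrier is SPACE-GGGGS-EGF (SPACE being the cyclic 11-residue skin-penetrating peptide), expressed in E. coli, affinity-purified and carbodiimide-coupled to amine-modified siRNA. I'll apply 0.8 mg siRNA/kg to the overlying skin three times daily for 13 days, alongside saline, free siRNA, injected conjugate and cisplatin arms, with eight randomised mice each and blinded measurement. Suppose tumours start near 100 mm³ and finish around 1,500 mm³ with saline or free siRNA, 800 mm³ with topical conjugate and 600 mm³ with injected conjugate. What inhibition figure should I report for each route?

Let's put the growth side by side. Controls gain 1,400 mm³, the topical group gains 700 and the injected group gains 500. That is about four doublings against three and 2.6, so we are measuring slowed growth.

Could EGF mask SPACE? At roughly 6 kDa against 1 kDa it could hinder it, although the flexible linker helps. In a 20 g mouse we apply about 16 µg of siRNA, roughly 1 nmol, on each of 39 occasions. Severe masking would leave the topical group near the free siRNA group, which is not what we are supposing. Any partial hindrance is already included in the measured effect and needs no correction.

We should also separate efficacy from mechanism. Without a scrambled-siRNA conjugate and a knockdown measurement, we cannot assign the whole effect to c-Myc silencing, but the inhibition figures remain valid.

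Using 100 × (1 − treated gain/control gain), we report 50% for topical and 64% for injected conjugate against saline at day 13. Final volumes alone give 47% and 60%, so state the formula. These describe the two regimens as given, and their ratio does not measure how much conjugate crossed the skin.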